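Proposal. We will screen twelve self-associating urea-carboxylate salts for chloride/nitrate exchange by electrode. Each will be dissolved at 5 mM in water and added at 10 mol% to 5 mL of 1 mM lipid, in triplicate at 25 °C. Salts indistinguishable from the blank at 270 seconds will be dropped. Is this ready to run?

Review. Compounds that associate with themselves are being judged on a single mode of delivery. Their apparent activity can vary with the liquid they arrive in, for reasons not yet understood. In this family, some salts give modest efflux from DMSO and none of significance from plain water, so your rule could discard real transporters.

Please make the 5 mM stocks in neat DMSO and add 100 µL directly to the stirred vesicles. Include matched blanks, and try larger volumes as far as solvent leakage permits, since 50% efflux is likely to need over 15 mol%.

Experience elsewhere is mixed, and mostly aqueous stocks can work. Check by repeating a few salts from water and from 95:5 water/ethanol, at equal dose on one vesicle batch. Drop no aqueous negative without a DMSO retest, and give stock solvent and concentration with every potency.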